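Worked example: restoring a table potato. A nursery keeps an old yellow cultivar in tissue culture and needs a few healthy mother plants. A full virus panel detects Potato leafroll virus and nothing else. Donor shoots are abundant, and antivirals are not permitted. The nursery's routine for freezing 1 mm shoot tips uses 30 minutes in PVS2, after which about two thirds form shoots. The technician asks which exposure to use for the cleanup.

Keep the routine 30 minutes, freeze as usual, and test the regenerants by RT-qPCR, retesting negatives after greenhouse growth. Prolonging PVS2 until only about 3–5% of frozen tips regrow is reserved for stubborn viruses such as Potato virus S, which probably persist in cells that survive beside the meristem. This stock carries only leafroll virus, which is confined to the phloem. The meristem has no developed phloem, and ordinary freezing kills the differentiated tissue below it. A harsher exposure would needlessly waste plants.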